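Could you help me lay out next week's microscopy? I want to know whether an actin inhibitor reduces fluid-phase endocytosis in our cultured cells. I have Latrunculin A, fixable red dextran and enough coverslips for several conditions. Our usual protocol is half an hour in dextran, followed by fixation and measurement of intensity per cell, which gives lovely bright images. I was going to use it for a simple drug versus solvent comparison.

Spend your first coverslips on a one-minute exposure to 1–2 mg/mL dextran, timing each separately. The images will be dimmer, so use more sensitive detection or more dextran, but resist adding time.

Your half-hour images show the balance of arrival and departure. Cells can return something like two fifths of their internalized fluid in five minutes, and Latrunculin A can suppress that return along with uptake. Treated coverslips could therefore look normal even with entry more than halved.

Next, label for 3, 5 and 10 minutes, keeping everyone's total drug time at 30 minutes, labeling included. Check that solvent controls rise about linearly at the start.

Reserve the remaining coverslips for departure. Give untreated cells dextran for two hours, rinse, and transfer them to clean medium with inhibitor or solvent. Fix at closely spaced times through the first five minutes. Rates vary between cell types, so calculate your initial fractional loss per minute, k, and keep the entry pulse below 0.2/k.

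If the drug slows departure and its early uptake deficit shrinks with time, it inhibits both processes.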